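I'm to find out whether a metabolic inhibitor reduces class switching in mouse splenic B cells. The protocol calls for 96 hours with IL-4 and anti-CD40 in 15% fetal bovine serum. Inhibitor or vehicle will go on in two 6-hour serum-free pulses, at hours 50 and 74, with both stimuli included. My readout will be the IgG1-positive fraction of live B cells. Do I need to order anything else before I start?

The pulses deserve a moment's thought. Fetal bovine serum gives these cells glucocorticoid activity, and two 6-hour breaks from it are enough to reduce their switching to IgE. If I were counting IgE-positive cells, I would put 2% B-27 in each pulse, or use 100 ng/mL corticosterone or dexamethasone if I had to avoid protein.

But I am only counting IgG1-positive cells, and that fraction is nearly unchanged by this much time out of serum. A supplement would have nothing to fix in my measurement. Dexamethasone would even nudge IgG1 upward, which I have no reason to want.

The vehicle wells already follow the same schedule as the inhibitor wells, so the comparison is fair. I'll wash both groups alike, put them back in serum medium after each pulse, and describe the outcome specifically as IgG1 switching. There is nothing more to order, and I'll set up the plates with the pulse medium as specified.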